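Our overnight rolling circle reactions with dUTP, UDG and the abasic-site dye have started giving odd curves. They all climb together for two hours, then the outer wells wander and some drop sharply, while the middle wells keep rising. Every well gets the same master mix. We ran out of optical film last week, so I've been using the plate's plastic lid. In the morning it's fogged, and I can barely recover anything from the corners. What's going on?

Your wells are evaporating. A loose lid lets the edges dry first, so their signal wanders as the reagents concentrate, then crashes. Fogging adds noise.

1. Borrow optical film and press it down firmly. Otherwise, use foil and read the endpoint, or overlay with mineral oil after checking that it doesn't extract your dye.
2. Fill the outer wells with water and keep reactions in the middle, at a larger volume if possible.
3. If the reader allows, keep the top a degree or two warmer to prevent condensation.

Weigh the plate before and after the next run to check the seal. I'd repeat the affected experiments, since even the middle wells probably lost volume, and use their first two hours only as a rough guide.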